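A membrane biochemist naturally assumes that a protein with a lipid anchor will move from water into detergent. But let the protein aggregate and some stays behind, looking anchorless, probably because the lipid is tucked inside the clump. Unfold it first and nearly all crosses over.

A microscopist likewise trusts an antibody whose signal falls when its target is depleted. Yet one such antibody to the enzyme METTL3 stains nuclei and barely registers the cytoplasmic pool, possibly screened by partners or folding. On denaturing blots it sees both. In these two cases, unfolding brings missing molecules into view.

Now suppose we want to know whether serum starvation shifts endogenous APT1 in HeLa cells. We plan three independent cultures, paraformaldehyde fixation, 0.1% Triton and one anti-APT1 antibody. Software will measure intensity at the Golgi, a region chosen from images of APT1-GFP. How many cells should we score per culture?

Ask what each number will rest on: one probe reaching one site in a crosslinked cell. If that site is shut away, every measurement is low, and averaging won't help. Our epitope corresponds to the buried lipid. It's probably masked, and Triton staining can miss endogenous APT1 altogether. We could measure background in a thousand cells and announce that nothing moves.

For METTL3 you'd change antibodies. For APT1 the remedy is denaturation, which can reveal a mainly mitochondrial signal. And here's something no analogy would tell you: the fusion's Golgi and plasma membrane pattern appears to be the tag's doing.

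Results differ among labs, so schedule a pilot. Give half the fixed coverslips Triton. Give the others 5% SDS in Tris-EDTA, pH 9.0, for thirty minutes, then five minutes at 95°C. Include knockout cells in both arms, with mitochondrial and Golgi markers. Then choose your regions and cell numbers from the location and variability of the signal that the knockout lacks.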